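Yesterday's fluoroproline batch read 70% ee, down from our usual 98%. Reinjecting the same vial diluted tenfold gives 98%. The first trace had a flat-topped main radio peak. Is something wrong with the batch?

No, the batch looks fine, and 98% ee is the result to trust. The flat top means the radio detector or its output saturated on the first injection. That clipped the main peak while the small enantiomer peak was counted in full, inflating its share. Dilution can't change the true enantiomer ratio, and the diluted sample matches your usual value.

Before signing it off, check two things in the data you already have:

- The main peak in the diluted trace should have a normal rounded top.
- The minor peak should be measurable above the noise, since at 98% ee it is only 1% of the total. Its area should be about a tenth of that in the first trace, after allowing for decay and injection volume.

Report the diluted result and keep both traces, noting that the first was invalid because of detector saturation. If any other radiochemical purity figure came from a clipped peak, it will read falsely low too.

For future batches, dilute the QC sample in mobile phase to about the activity that worked here, and write that into the method. A short dilution series will establish the detector's linear range. If you need more headroom, widen the output range if that is what clips, or shorten the tubing loop in front of the detector.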